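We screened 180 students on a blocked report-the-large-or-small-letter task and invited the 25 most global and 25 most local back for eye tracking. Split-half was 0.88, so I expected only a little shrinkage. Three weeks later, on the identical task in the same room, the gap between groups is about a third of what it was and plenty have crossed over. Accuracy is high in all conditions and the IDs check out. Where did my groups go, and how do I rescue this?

Your groups have most likely regressed to the mean. Split-half reliability counts anything consistent within a sitting as signal, including that day's strategy and block order effects. Shrinkage depends on retest reliability, and keeping a third of the gap implies about 0.33. When people are told which level to report, expect only 0.3 to 0.4, even with an excellent split-half.

1. Check block order first. If it varied, practice may have made people look better at whichever level came second. If order predicts group membership, adjust for it and rescore.

2. Drop the group labels and relate eye movements to bias as a continuous score. Use the same-day score for current bias and the two-session average for lasting bias, noting that selecting extremes distorts correlations and that a null with 50 people says little.

3. If you need stable groups, rescreen with a Kimchi and Palmer similarity task, where people freely match figures by overall shape or by elements. It takes about five minutes and tends to retest around 0.7, so you would keep roughly 70% of the gap. It measures preference and barely correlates with Navon scores, so expect different people at the extremes.

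4. If it has to be letters, average three or four separate days, which should bring reliability to about 0.6 to 0.65. More trials in one sitting will barely help, because they all share that day's state.

Before booking more eye tracking, confirm the separation in a session that played no part in selection.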